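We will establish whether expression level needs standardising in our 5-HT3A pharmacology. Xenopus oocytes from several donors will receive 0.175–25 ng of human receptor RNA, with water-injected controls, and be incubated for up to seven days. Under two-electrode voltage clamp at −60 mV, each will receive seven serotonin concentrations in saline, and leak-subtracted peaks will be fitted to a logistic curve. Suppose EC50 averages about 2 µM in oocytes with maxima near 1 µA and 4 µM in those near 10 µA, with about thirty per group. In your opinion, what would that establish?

If this conclusion turned out wrong despite clean water-injected controls, I would look first at the clamp, because those oocytes never pass large currents. A series resistance of roughly 0.2–1 kΩ would cost 2–10 mV at 10 µA, against 1 mV or less at 1 µA. However, that loss of driving force compresses the largest responses most, so the curve reaches half its apparent maximum earlier and the EC50 falls. Your shift is in the opposite direction, and the receptor's gating is not voltage-sensitive enough for a few millivolts to plausibly double its EC50.

Next I would ask whether abundant receptors deplete serotonin at the surface. Even with this channel's tiny conductance, 10 µA implies binding sites on the rough order of femtomoles, whereas each microlitre of 2 µM solution holds two picomoles. With flowing saline, depletion is unlikely to approach the half that would be needed.

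Finally, you are grouping by measured current, which may track donor and incubation time as well as RNA dose. This would matter if the large responses came mostly from particular donors or older oocytes. Several donors and a dose range of over a hundredfold make complete confounding unlikely, and you can check in the same data that the trend holds within donor and day.

I would take the result as establishing that apparent serotonin potency varies with functional expression in your system, by about twofold over a tenfold range of current, so expression does need standardising. Choose a narrow window of maximal current, such as 1–3 µA, report it, and compare drugs or constructs within it. Fixing the RNA dose alone will not ensure this. The result would not establish a change in binding affinity or an interaction between receptors, but your practical decision does not depend on either.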